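## One late sample can hide inhibition

When classifying stimulus-induced genes, it is unsafe to call a transcript immediate early because its induction looks unaffected by cycloheximide at one late time. In cardiomyocytes, cycloheximide cuts the induction of some transcripts by 20–80% at 1 h, yet leaves no clear difference at 2 h.

## Sample early and late

Select induced transcripts from a stimulus time course. Then compare untreated, stimulus-only, cycloheximide-only and combined samples at both 1 and 2 h. This doubles the samples but reveals inhibition that 2 h alone misses. Keep the later time, because some transcripts rise only then. Workable starting conditions are 20 μM cycloheximide, added 10 minutes before the stimulus, and three independent replicates.

First class as immediate early those transcripts that the drug alone induces more strongly (>2-fold) than the stimulus does, since they rise without new protein. Sort the rest by inhibition, using these working cutoffs:

- Below 20% throughout induction indicates an immediate early transcript.
- Between 20% and 80% indicates a probable second phase transcript.
- Above 80%, with no drug-only effect, indicates a second phase transcript.

## Why the times may disagree

Immediate early genes use pre-existing factors, whereas second phase genes need new protein. Cycloheximide blocks translation, but it can also activate JNK and p38 kinases, and on its own it changes many cardiomyocyte RNAs.

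Transcripts inhibited only early may need new protein for full induction, with drug-triggered signaling raising them by 2 h. Alternatively, they may be immediate early transcripts delayed by drug side effects. Earlier sampling exposes the discrepancy either way.

## Check your candidates

In a different system, run replicated qPCR on your candidates under all four conditions, at first rise and again later. Resistance at both times supports an immediate early call, whereas early inhibition means the late sample alone cannot justify one.

## Where this applies

The pattern occurs in serum-starved neonatal rat ventricular myocytes given 100 nM endothelin-1. It affects only a subset of transcripts: others stay inhibited at 2 h, and immediate early calls based on resistance at first rise stand. Other cells, stimuli, doses and inhibitors are untested, so there too, treat a lack of inhibition at one late time as inconclusive.

By default, run all four conditions at first rise and again later, and reserve the immediate early label for induction that resists cycloheximide from the start.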